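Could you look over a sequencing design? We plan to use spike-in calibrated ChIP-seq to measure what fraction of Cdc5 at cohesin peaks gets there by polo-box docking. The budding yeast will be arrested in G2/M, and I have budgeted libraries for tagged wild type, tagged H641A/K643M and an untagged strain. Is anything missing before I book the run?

Add W517F/V518A/L530A, which removes nearly all cohesin-site recruitment. It cannot sustain growth, so provide a repressible wild-type copy. H641A/K643M alters only the phosphate pincer and retains about 50–70% of the signal, so even perfect calibration would understate an almost complete dependence on docking. Continued binding by the remaining cleft is a likelier explanation of that gap than misfolding of the triple mutant. Compare soluble protein levels by Western blot. Then base your estimate on the triple mutant, and confirm it with Scc1-S183A/S194A/S195A/S219A/S220A, which displaces unaltered Cdc5.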